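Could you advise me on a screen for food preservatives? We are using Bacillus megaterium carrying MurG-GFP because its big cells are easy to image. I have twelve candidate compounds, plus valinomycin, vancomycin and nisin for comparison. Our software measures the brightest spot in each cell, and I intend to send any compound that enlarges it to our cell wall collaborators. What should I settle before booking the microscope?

Large MurG foci can arise from either depolarization or lipid II binding, at least in Bacillus subtilis. MurG follows fluid membrane domains, which valinomycin gathers into patches. Your software could therefore send a depolarizer to the wall specialists.

Have it record small membrane foci and cytosolic fluorescence as well. Small foci surviving beside large ones resemble valinomycin, their disappearance resembles vancomycin, and added cytosolic signal resembles nisin. Each pattern comes from a single drug, so establish all three in your species first.

Choose nonlytic doses that slow growth by 50–70%. For valinomycin, try about 10 µg/mL with 300 mM KCl, alongside a KCl-only control. Dose near OD600 0.3 and photograph phase-dense cells at 10 and 30 minutes, since small foci become scarcer under prolonged valinomycin. Check that DiIC12 clusters similarly.

Before referring any candidate, assess its effect on the potential with DiSC3(5) and GFP-MinD together, as either can mislead alone. Then superimpose GFP-MreB frames taken 30 seconds apart. Refer compounds that immobilize the unclustered, membrane-bound MreB.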